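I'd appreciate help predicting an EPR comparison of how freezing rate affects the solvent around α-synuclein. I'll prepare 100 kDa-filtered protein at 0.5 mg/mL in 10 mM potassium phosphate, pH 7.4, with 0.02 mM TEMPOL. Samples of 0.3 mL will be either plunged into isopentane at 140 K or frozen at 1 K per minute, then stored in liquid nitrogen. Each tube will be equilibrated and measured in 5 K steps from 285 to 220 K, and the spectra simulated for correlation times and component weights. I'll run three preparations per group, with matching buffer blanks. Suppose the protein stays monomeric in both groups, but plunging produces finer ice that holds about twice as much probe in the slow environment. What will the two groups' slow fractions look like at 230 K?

The two slow fractions should be about the same at 230 K, and you will miss the twofold difference, because your scan melts the samples before it gets there.

Stepping through temperatures matters if a step irreversibly changes the ice, and your first one removes it altogether. At 285 K, about 12 °C, this dilute buffer thaws completely during equilibration. The fine ice from plunging and the coarse ice from slow cooling both become the same solution, with the TEMPOL redistributed. Since the protein stays monomeric in both groups, there is no aggregate to carry a memory of the original treatment.

Both groups then refreeze in the spectrometer under the same cooling programme, probably after some supercooling. The slow fraction at 230 K will describe that new ice, with some scatter between tubes from random nucleation. Replicates and buffer blanks can't recover the difference, because they melt too.

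Instead, transfer each tube from liquid nitrogen into a precooled cavity, measure at 220 K, and step upward, leaving the temperatures above melting until last. Keep dwell times short and matched, since fine ice coarsens as it warms, especially near the melting point. Repeating the 230 K spectrum after a hold will show whether it is drifting on your measurement timescale. Run that way, the plunged samples should show roughly twice the slow fraction, as you propose.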